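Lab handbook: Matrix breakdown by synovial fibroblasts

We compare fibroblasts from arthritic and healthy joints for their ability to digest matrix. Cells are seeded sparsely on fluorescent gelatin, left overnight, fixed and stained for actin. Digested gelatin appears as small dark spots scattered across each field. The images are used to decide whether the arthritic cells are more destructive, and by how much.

1. Match seeding density and incubation time, because more cells can release more protease. Include a coverslip without cells to estimate false spots.
2. Make a filled actin mask and count spots inside and outside it separately, blind to the group. Protease released on vesicles can digest distant gelatin, and this can change much more than digestion beneath cells. Scoring only under cells misses it, while pooling dilutes it.
3. Report the percentage of cells with underlying spots, underlying spots per degrading cell, and outside spots ÷ (field area − mask area). The last corrects for how much open gelatin was available. Compare at least three independent experiments.
4. Track live cells on the same gelatin, since moving cells leave footprints and speed depends on the coating. If the group with more distant spots is no faster, extra travel is an unlikely cause.
5. Before claiming secretion, look for the protease in conditioned medium and pelleted vesicles, then deplete it and recount.

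Avoid crowded fields. If outside counts do not exceed the blank, under-cell scoring is enough.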